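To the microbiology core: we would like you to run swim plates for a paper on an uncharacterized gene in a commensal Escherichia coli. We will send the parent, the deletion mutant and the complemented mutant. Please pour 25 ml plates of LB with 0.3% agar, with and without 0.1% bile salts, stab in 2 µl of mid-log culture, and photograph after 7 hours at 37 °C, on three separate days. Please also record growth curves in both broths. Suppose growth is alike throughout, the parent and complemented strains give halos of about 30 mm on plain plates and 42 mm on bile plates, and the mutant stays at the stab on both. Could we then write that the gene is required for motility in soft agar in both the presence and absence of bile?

Let's start with what else could keep the mutant at the stab while the parent spreads. A halo depends on growth as well as movement, so a sick or bile-sensitive strain could look nonmotile. Here we are supposing that growth is alike in both broths, and although broth is not agar, a subtle difference could hardly turn a 30 or 42 mm halo into nothing. The mutant might also carry a second mutation, or the deletion might disturb neighboring genes. That deserves thought because flagellar expression varies readily between E. coli stocks. But putting the gene back restores the full halo in both media, which ties the defect to the gene itself.

Next we can look at the plates. Soft agar is sensitive to moisture and agar concentration, but with a fixed volume and three separate days, plate variation would not single out the mutant every time. Bile salts are surfactants and may alter the medium as well as the cells, so the increase from 30 to 42 mm need not mean faster swimming. That would matter if we claimed that bile stimulates the motor. Our sentence rests only on comparing strains within each medium, where they all meet the same conditions. Likewise, a mutant that never moves cannot tell us whether the gene takes part in the response to bile, but we aren't claiming that it does.

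Could the mutant still have working flagella? It might, since spreading through agar also depends on chemotaxis and on reorienting within the gel. We therefore could not say whether assembly, rotation or steering is at fault. The words “motility in soft agar” cover all of these without choosing among them. A much longer incubation might reveal slight spreading or select suppressors, but that would not undo a failure to move over a period in which both controls spread widely.

So, given those results, we can be highly confident in the conclusion. We would run the plates as described and write that the gene is required for motility in soft agar in both the presence and absence of bile.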